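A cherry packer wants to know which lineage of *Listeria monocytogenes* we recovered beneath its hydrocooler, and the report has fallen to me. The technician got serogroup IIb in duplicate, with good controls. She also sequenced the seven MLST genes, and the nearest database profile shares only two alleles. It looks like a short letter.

Writing "lineage I" straight away could mislabel a lineage III strain. That lineage can be common in packinghouses, and some members really carry ORF2819, the IIb marker, so duplicates would agree either way. The unfamiliar profile proves nothing alone, but it is my cue to check ancestry. I'll join the seven gene sequences, align them with representatives of lineages I through IV, and run neighbor joining. The letter will name whichever lineage the isolate firmly groups with. If the branch is shaky or the genes disagree, I'll order a genome first.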